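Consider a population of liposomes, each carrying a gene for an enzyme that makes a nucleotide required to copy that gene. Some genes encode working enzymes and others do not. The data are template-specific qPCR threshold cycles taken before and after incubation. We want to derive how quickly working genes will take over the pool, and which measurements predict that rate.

The usual calculation compares genotypes incubated in different tubes, which assumes that neighbors contribute nothing. Yet charged products can pass between liposomes, even at one gene per compartment.

If PCR multiplies DNA by E per cycle, copy number is proportional to E^(−Ct). Amplification is therefore A = E^(Ct_start − Ct_end).

Let inactive genes amplify by b alone and by b + c beside producers, which themselves amplify by a in that mixture. Each round multiplies the active-to-inactive ratio by roughly a/(b + c). Isolated controls omit c, the cross-feeding term, and that error compounds over rounds.

To obtain c, encapsulate the genotypes separately and incubate them alone and mixed 1:1, with DNase outside. Combine them only after any freeze-thawing, so that co-encapsulation cannot masquerade as c. Subtract inactive amplification alone from that in the mixture.

To shrink c, tighten the bilayer with about 30 mol% cholesterol. This level has limited support, and some feeding will probably remain. Run replicates with and without it, then maximize a/(b + c) while keeping enough active DNA to recover.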